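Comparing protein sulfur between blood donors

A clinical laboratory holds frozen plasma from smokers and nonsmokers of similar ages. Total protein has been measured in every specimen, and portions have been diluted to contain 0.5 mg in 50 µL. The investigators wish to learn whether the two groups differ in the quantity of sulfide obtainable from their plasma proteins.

A customary approach pairs alkali with ascorbate, yet this supposed reductant is unnecessary and markedly depresses recovery in NaOH at 80 °C. Omit it.

Each portion instead receives three additions: 0.4 M trisodium phosphate (100 µL), which gives steadier yields than NaOH; 0.5 M SDS (50 µL), which keeps protein soluble; and 10% zinc acetate (15 µL), which captures sulfide as it emerges. Closed tubes are then shaken for a full 45 minutes at 95 °C. Methylene blue analysis of the washed precipitate gives alkali-labile sulfur.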